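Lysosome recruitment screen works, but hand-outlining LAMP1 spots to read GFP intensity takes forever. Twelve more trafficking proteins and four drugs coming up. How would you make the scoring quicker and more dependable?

I'd automate it in CellProfiler. Outline cells with Cellpose or grow them from nuclei, enhance LAMP1 spots with a top-hat filter slightly wider than a lysosome, then apply Otsu thresholding. Keep GFP out of lysosome detection to avoid bias.

Score each cell as background-subtracted mean GFP inside the LAMP1 mask divided by that in the remaining cytoplasm, leaving a gap of two or three pixels. Exclude saturated cells and extreme expressers.

This could miss proteins on vesicles beside lysosomes, so check a few line profiles per protein and drug. If peaks are offset, also score GFP spot-to-lysosome distances across conditions, against randomized positions in the same region.

Check the pipeline against about 20 hand-scored images, then lock it and the acquisition settings. Inspect overlays for each drug, since swollen or clustered lysosomes can defeat thresholding; ilastik is a good fallback.

Aim for 50 to 100 cells per condition, with vehicle and positive controls on every plate, and run statistics on the averages from three independent experiments.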